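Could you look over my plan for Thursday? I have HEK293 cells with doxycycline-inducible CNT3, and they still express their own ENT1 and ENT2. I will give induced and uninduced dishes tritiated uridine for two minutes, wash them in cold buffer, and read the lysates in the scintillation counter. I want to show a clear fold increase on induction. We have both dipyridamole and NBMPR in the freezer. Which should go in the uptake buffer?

Most people would reach for dipyridamole to block both equilibrative transporters, and here that is sensible. It can backfire when unlabelled uridine is measured by LC-MS/MS: the uninduced signal can rise and shrink the ratio, possibly because the cells' own uridine is trapped and measured too. You are counting tritium, so their own uridine contributes no counts. Go ahead with dipyridamole at the same concentration in both groups. Confirm that uptake is linear at two minutes, subtract counter background, normalise to protein, and divide induced by uninduced uptake.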